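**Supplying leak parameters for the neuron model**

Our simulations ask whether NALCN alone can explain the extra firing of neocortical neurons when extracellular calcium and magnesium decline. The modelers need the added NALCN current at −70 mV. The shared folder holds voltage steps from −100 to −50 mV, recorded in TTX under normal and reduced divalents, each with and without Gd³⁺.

Entering the Gd³⁺-sensitive change at −70 mV is tempting, but could wrongly dismiss NALCN.

1. Plot the low-minus-normal current, less its counterpart in Gd³⁺, against voltage. Reversal well below 0 mV suggests that a Gd³⁺-sensitive outward current is hiding NALCN near rest.
2. If so, enter 0.7 times the −100 mV value. Contamination appears minimal there, and 0.7 adjusts for driving force.
3. Simulate smaller values and values up to threefold larger. This estimate is no maximum, because it assumes constant conductance, and NALCN in cell lines can lose conductance when hyperpolarized.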